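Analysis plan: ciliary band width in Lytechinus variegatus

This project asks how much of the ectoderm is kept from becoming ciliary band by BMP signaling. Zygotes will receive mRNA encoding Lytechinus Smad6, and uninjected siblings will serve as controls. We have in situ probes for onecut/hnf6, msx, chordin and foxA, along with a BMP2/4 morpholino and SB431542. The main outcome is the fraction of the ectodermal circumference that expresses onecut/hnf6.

Expansion will be attributed to BMP inhibition only at doses shown to spare the Nodal response. Nodal represses ciliary band identity ventrally and induces BMP2/4, which represses it dorsally. Abundant Smad6 can interfere with both, so treating every injection as a BMP knockdown could wrongly credit BMP with the entire ventral territory.

1. We will inject 50, 100, 150, 200, 300 and 450 µg/ml from one mRNA preparation at a constant volume. In Paracentrotus lividus, inhibition is selective below about 180 µg/ml, extends to Nodal targets above about 220 µg/ml, and is uncertain in between. These qualitative limits come from one species and only guide our starting range.
2. We will raise BMP2/4 morphants and SB431542-treated embryos from each cross as references for BMP loss and Nodal loss.
3. At every dose, we will score chordin shortly after it appears in controls, expected at swimming blastula. This direct Nodal target decides selectivity. We will score msx once controls express it clearly, although its loss cannot distinguish the pathways. Residual dorsal staining in the vegetal-most ectoderm will not count as failed inhibition.
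4. We will score onecut/hnf6 at gastrula, after its broad early expression has narrowed, along with ectodermal foxA. All scoring will be in situ, since extracts mix territories and include endodermal foxA.
5. A dose will qualify if it removes msx, preserves chordin and resembles the morphants, with onecut/hnf6 spreading dorsally. Doses that remove ventral markers too and resemble SB431542 treatment will be reported separately, with Nodal inhibition described as an inference from target expression.
6. The main outcome will be the stained arc divided by the full ectodermal circumference, measured at a fixed animal-vegetal level. The increase over controls at qualifying doses will estimate BMP's contribution. If no dose qualifies, we will base that estimate on the morphants.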